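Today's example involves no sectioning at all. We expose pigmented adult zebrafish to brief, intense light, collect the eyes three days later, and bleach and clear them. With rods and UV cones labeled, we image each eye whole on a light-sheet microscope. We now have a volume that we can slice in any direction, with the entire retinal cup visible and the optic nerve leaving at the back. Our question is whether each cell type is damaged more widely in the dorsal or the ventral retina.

You will want to divide the volume at the nerve, because you can see it. But the zebrafish nerve exits well within the ventral half. Rod damage forms a narrow horizontal band that can sit above the nerve and still lie mostly below the middle. Divide at the nerve, and you call a mainly ventral lesion dorsal. Imaging every cell cannot rescue a misplaced boundary.

So take a dorsoventral slice and follow the retina's curve from the ventral margin to the dorsal margin. Half that length, M, is your divider. Along the same curve, mark where the lesion starts, a, and ends, b. Its ventral extent is max(0, min(b, M) − a), and its dorsal extent is max(0, b − max(a, M)). Express both as percentages of M, and compare them within each fish.

Do this separately for rods and UV cones, which can lean opposite ways. UV cone borders are sharp, but rods need a fixed cutoff, such as half the signal at matching positions in unlesioned eyes. Finally, move the divider by your tracing error and see whether your answer survives.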